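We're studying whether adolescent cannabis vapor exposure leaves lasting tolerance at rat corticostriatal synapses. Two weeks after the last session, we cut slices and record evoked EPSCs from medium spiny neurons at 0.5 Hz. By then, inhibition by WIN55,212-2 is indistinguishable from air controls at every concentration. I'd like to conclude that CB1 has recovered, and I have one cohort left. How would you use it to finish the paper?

Spend that cohort on 2-AG and THC. WIN can look fully recovered, even in its EC50, while the receptor still responds poorly to its natural messenger. Spare receptors probably cushion such an efficacious drug. A partial agonist depends on most of the pool and shows a shortfall earlier.

First, slow stimulation to 0.1 Hz. Your present rate could diminish THC's effect even in controls. Collect new WIN data at the slower rate for reference.

Second, and most importantly, interleave exposed and control animals for curves with 2-AG, initially 0.1–10 µM, and THC, initially 0.01–1 µM. In culture, 2-AG is half-maximal at roughly 0.4 µM, but lipids penetrate slices poorly, so adjust upward until both groups reach a ceiling.

Third, convert responses to 100 × (1 − drug amplitude/baseline amplitude), fit logistic functions, and test for changes in EC50 and maximum. Where inhibition is too slight for fitting, run a two-way ANOVA across matching concentrations.

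Fourth, follow up any 2-AG deficit by reapplying a submaximal concentration after 1 µM JZL184. Depolarization-induced suppression of excitation should decay more slowly if breakdown is blocked. A difference that persists is unlikely to come from faster hydrolysis.

Fifth, ask whether another Gi/o pathway is affected. Pair the partial A1 agonist capadenoson, at 30 nM, with the full agonist cyclopentyladenosine, at 10 nM.

You can claim recovery if all three cannabinoids match controls. If 2-AG and THC remain weak, describe persistent functional impairment, which could reflect coupling as well as receptor abundance. Neither verdict covers GABAergic inputs unless you record them separately.

The basis for this plan is a small amount of culture work, with mixed findings from other groups. Check its usefulness in striatum by first establishing measurable responses to both ligands in spare control slices.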